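A light-activated drug analogue can keep labelling a real binding site despite a hundredfold excess of the parent drug, possibly because both fit in the pocket. Anyone who accepts only sites where the parent blocks labelling will strike that one off.

On immunoblots, native claudin-23 can run at several times its predicted mass, probably in assemblies that withstand detergent. Trim the membrane to the expected size and the protein seems absent. Both tests demand typical behaviour, which some true cases lack.

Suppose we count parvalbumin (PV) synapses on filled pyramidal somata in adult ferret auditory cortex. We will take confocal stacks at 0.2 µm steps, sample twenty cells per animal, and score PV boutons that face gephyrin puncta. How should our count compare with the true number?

| Case | Requirement | At risk |
|---|---|---|
| Drug | Blocked labelling | Unblocked sites |
| Blot | Predicted mass | High bands |
| Ferret | Gephyrin | Synapses with little scaffold |

Suspect an undercount weighted towards large boutons. In mouse neocortex, some 20–35% of verified somatic inhibitory synapses can show no gephyrin, and boutons with it tend to be bigger. Reports are mixed, and the ferret figure must be measured.

Unlike widening a blot, simply admitting everything would bring in boutons that serve neighbouring cells. Define synapses by PV and VGAT with GABA-A receptor α1 on the somatic side, then score gephyrin separately. Examine some negative contacts by serial electron microscopy, which should show synaptic structure if the suspicion holds.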